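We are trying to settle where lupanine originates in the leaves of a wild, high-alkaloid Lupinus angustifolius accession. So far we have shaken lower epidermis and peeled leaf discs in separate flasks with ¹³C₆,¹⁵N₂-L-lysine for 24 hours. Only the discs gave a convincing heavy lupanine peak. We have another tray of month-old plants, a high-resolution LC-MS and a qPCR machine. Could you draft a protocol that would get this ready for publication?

The essential change is to label intact leaves and separate the tissues at harvest. Expect lupin peels in medium to lose nearly all their alkaloids within about six hours, however productive they were on the leaf. You can check by comparing unlabeled lupanine in your incubated peels with fresh ones. Assaying the flask liquid may not help, since the product could have been metabolized. Your discs also retained their upper epidermis, so their signal need not come from mesophyll.

1. Place the cut petioles of whole leaves in 5 mM labeled lysine in water, and keep them supplied under normal growth conditions. Run controls on unlabeled lysine.
2. Sample a minimum of three leaves at each of 0, 6, 10, 18 and 24 hours. Late samples alone can mislead once lupanine has spread.
3. Pull off the lower epidermis at sampling, and put peel and remainder straight into liquid nitrogen in separate tubes.
4. Mount a portion of the remainder on a slide with its upper face down, freeze it on dry ice and scrape off the mesophyll, which will include some veins.
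5. Quantify protonated lupanine at m/z 249.196 and its fully labeled form at 266.240. Include labeled lysine, which may read best as its deaminated fragment. Normalize to an internal standard and tissue mass.
6. For every time, compare labeled lupanine abundance and 100 × labeled / (labeled + unlabeled). The producer should generally be ahead in both, although existing pools influence the percentage.
7. Examine precursor delivery. A lead is more persuasive if that tissue contains no more labeled lysine than the others.
8. Run qPCR for lysine decarboxylase and copper amine oxidase on freshly separated tissues, because labeling leaves rapid import open.

The epidermis is the likely source, but support comes from a single cultivar with few replicates. Base your claim on agreement between labeling and expression in your own accession.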